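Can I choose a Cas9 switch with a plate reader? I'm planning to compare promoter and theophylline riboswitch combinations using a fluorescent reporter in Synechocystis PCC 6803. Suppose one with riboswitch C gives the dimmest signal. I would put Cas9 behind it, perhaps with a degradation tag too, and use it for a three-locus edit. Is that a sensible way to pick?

No, because dim doesn't mean tight. With a fluorescent reporter, riboswitch C is both weak and leaky. You also need enough activity after induction. Tagged Cas9 copes with easy edits in this strain but seldom edits anything when given three targets, most likely because there is too little of it.

Use Ptrc, its complete leader, riboswitch B and untagged Cas9, though you should still expect few full triples. Select without inducer, then plate fresh colonies on 0.25 mM theophylline for 10–14 days. Choose clones by PCR for loss of the wild-type alleles, however much killing you see.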